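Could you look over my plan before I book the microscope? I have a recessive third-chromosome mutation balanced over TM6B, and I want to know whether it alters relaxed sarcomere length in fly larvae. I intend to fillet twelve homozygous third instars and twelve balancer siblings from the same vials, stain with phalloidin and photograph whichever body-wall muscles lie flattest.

Change the control first. Your TM6B siblings carry Tubby, which shortens sarcomeres and could make normal mutant values look long. Use non-Tubby larvae of the same background.

Then build the comparison around size, since sarcomeres keep lengthening as third instars grow. Pick similar animals, pin them identically and image only VL3, capturing both attachments so you can measure the whole fibre. Use your first session to plot sarcomere length against fibre length by genotype. Not every lab finds the same dependence, so see whether you do.

Next, lock in a range that both groups occupy, perhaps 400–500 µm, and dissect more than twelve to cover losses. Calculate one mean per larva from qualifying fibres and state how many you dropped. Verify that fibre lengths balance, then fit `sarcomere_length ~ genotype + fibre_length + batch`, checking for differing slopes.

Should the mutation itself shorten fibres, show the analysis with and without matching, and weigh the larvae. Finally, film them crawling before claiming a direct role, as reduced contraction alone can lengthen sarcomeres.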